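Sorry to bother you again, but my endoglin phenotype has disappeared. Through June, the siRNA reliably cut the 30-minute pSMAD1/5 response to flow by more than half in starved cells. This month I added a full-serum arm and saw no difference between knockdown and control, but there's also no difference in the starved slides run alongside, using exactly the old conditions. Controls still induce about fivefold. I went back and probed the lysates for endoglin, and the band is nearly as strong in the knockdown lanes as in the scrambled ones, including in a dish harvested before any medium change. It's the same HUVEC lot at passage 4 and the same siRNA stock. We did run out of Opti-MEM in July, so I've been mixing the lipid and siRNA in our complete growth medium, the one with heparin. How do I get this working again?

The likeliest culprit is mixing the complexes in complete medium. Heparin is strongly negatively charged and competes with siRNA for the cationic lipid, and serum also interferes with complex formation. Your blot shows that the knockdown has failed, so these runs don't contradict your June result, and the serum question is still untested.

Get fresh Opti-MEM, or use plain DMEM or M199 without serum, heparin or antibiotics. Return to your June amounts. With RNAiMAX, a typical six-well recipe is 10 to 25 nM final siRNA and 3 to 5 µL lipid, diluted separately, combined and left for 10 to 15 minutes. Rinse the cells at 60 to 80% confluence and transfect in heparin-free medium, since heparin can also disrupt finished complexes. Restore growth medium after four to six hours.

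Before using more flow slides, run one plate comparing complexes made in Opti-MEM and complete medium, each with its scrambled control. Blot for endoglin at your usual 48 to 72 hours, alongside a June knockdown lysate if you have one. I'd want at least 70 to 80% depletion.

If both fail, suspect the lipid next, especially if it has been frozen or left warm, and then siRNA degraded through repeated handling. A validated siRNA against another gene separates these: if it works, replace your endoglin stock, and if it doesn't, replace the lipid.

Once knockdown is back, repeat the starved and full-serum arms together, keeping a spare dish from each transfection to confirm depletion. The 30-minute phenotype may return only in the starved arm, probably because 20% serum supplies enough BMP9 and BMP10 for ALK1 to signal without endoglin's help. If you want to model vessels, also sample at 24 hours in 20% serum, when knockdown can instead raise pSMAD1/5.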